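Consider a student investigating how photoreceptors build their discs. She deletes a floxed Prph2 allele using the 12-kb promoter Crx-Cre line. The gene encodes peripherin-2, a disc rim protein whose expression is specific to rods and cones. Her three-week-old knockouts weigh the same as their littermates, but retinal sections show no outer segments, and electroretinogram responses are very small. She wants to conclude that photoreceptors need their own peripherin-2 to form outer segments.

Her conclusion is sound. The 12-kb driver can mislead when the target is essential and widely expressed, because it also recombines in the retinal pigment epithelium and parts of the brain. Retinal whorls and systemic illness may then be wrongly blamed on photoreceptors, so such targets call for the 219-kb BAC-Crx-Cre. Peripherin-2, however, is specific to photoreceptors, and other tissues lose nothing when its gene is removed. She should keep her driver, confirm protein loss in sections alongside Cre-negative littermates, and report the defect as a photoreceptor requirement.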